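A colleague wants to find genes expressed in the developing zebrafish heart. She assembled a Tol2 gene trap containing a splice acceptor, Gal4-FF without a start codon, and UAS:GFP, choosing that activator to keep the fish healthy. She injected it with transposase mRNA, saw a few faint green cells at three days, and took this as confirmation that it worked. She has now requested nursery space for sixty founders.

The request should wait. Faint cells are a warning, because Gal4-FF made only as a fusion can leave a screen this small with no lines, and extra founders may not compensate. She should make Gal4-VP16 her default, since its overexpression toxicity has not been evident in such fusions.

She should inject both versions side by side and image them identically at three days. With transposase, nearly all embryos should have fluorescent cells and 20–30% should show bright or widespread expression. Without it, they should be dark. If FF is dimmer, she should raise only the VP16 fish.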